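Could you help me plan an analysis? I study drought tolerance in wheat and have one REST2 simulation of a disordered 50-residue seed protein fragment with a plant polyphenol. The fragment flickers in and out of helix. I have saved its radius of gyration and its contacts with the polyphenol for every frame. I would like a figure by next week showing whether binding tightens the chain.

A quick bound-versus-unbound figure could show tightening that isn't there. Unbound frames can be roughly 1 Å more expanded than the protein simulated alone, even when apparently converged. How widely this happens is uncertain, so check yours.

Start a polyphenol-free run today, matching force field, box, ladder and length. Subtract its mean radius from the bound mean, combining blocking errors in quadrature, and compare your unbound frames with it too. Then map radius against helicity for the bound and polyphenol-free ensembles, because compact helical states may become more common without changing average size.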